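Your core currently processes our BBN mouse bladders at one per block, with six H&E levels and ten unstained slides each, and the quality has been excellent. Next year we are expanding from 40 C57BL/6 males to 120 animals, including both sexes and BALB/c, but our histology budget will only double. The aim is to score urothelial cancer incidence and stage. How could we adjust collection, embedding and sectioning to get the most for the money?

Keep one bladder per block, cut fewer slides up front, and add the upper tracts. BALB/c females on BBN can develop mainly renal pelvis and ureter cancers, which bladder sections would miss. You need to reach two thirds of your current cost per mouse, and the unstained slides are the easiest saving.

1. Collect uniformly, saving both kidneys and entire ureters from every mouse, including early deaths. Inflate bladders gently with about 100 to 150 µL of formalin, less if tumor-filled, tie the neck, fix for 24 hours and transfer to 70% ethanol.
2. Trim and cassette them yourselves. Bisect bladders sagittally, through the largest lesion if visible, and have both halves embedded cut face down.
3. Add one pelvis and ureter block per BALB/c female, even if grossly normal, and check the yield in your first batch. Store other upper tracts unless abnormal or the mouse declined. Score each site separately.
4. Start with three H&E levels about 200 µm apart, on one slide if they fit.
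5. Order unstained slides only for cases needing immunostaining. Antigens keep better in the block anyway.
6. Set a rule for deeper levels, such as equivocal invasion or a gross lesion missing from the sections, and apply it blind to group.

Before committing, rescore your existing 40 bladders using alternate levels. If incidence and stage hold, three should do. If you miss small lesions, keep six, mounted two or three per slide, since C57BL/6 females may have earlier-stage disease.

Get an itemized quote, including upper tract blocks and recut fees. If block charges dominate, two differently inked bladders per block can help, though getting both into a good staging plane is harder. Reserve about 15% of the budget for recuts.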